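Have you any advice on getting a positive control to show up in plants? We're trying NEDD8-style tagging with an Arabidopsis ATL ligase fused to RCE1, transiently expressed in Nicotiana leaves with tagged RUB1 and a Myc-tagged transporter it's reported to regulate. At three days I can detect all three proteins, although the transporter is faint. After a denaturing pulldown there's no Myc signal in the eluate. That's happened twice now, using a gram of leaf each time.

Most likely you have too little transporter to see the tagged fraction. Only a small percentage may be modified, so a faint input can easily give a blank eluate. I'd work through these in order:

1. The transporter is being degraded. If the ATL RING is intact, mutate its E2-binding surface so the fusion stops ubiquitinating its target. Include P19 and compare two and three days. Ubiquitinated plasma membrane transporters usually go to the vacuole, so try 1 µM concanamycin A for 6 to 8 hours before harvest.
2. It is lost during extraction. Urea alone solubilizes transporters poorly. Prepare microsomes from 5 g of leaf with protease inhibitors and 20 mM N-ethylmaleimide to protect conjugates, dissolve in 1% SDS, then dilute tenfold into Triton buffer for capture. Warm gel samples at 37 to 50 °C, because boiling aggregates transporters.
3. The fusion isn't transferring RUB1. RUB1 needs an N-terminal tag and a free C terminus. The Arabidopsis gene encodes a ubiquitin-RUB1 precursor, so check that your tag sits on the RUB portion. RCE1 belongs on the cytosolic side, downstream of the ATL membrane anchor.
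4. The pair doesn't make productive contact. The reported regulation may be indirect or need a stimulus, so reproduce the published conditions and try a longer linker.

The quickest way to separate these is to blot any remaining eluate for the RUB1 tag and the fusion. No tagged cullins around 90 to 100 kDa means the RUB1 construct or pulldown is failing. Cullins without modified fusion suggest inactive RCE1. If both are there, concentrate on the transporter, and check the extraction pellet for Myc.

Next time, include a fusion with the RCE1 catalytic cysteine mutated, infiltrated into the opposite half of the same leaves. Also try the reverse pulldown, capturing Myc and blotting for tagged RUB1, which shows whether you recovered the transporter at all. If it stays negative, a GFP nanobody fused to RCE1 with a GFP-tagged target would test the chemistry independently of this pair. If that works, try RCE1 on a short RING-free cytosolic piece of the ATL, since membrane-anchored fusions can express yet barely label. That may not hold for ATLs, so compare both side by side.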